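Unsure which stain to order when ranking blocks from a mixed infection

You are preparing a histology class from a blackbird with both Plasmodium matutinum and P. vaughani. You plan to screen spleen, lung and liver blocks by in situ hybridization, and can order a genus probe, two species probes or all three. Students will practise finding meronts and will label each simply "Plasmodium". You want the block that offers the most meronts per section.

What to consider. Mixed infections need extra care when the result is a split between species. In blackbird tissue, these two species probes can add up to less than the genus count even when neither cross-reacts. Why they do so has not been settled. Anyone estimating a split should compare the sum with neighbouring genus sections. Quoting upper and lower limits is then the first thing to try for a shortfall, although its value in real tissue is unconfirmed.

What applies here. Your students will identify meronts only to genus, so either species serves equally well. The ranking depends on total burden, which the genus probe measures directly. Species slides would use up tissue without helping the choice.

Action. Cut a section of the same thickness from each block. Hybridize them all with the genus probe in one batch, together with known positive and negative tissue. Once the controls read correctly, count the labelled meronts in each section. If two blocks are close, favour the better preserved one. Order only the genus stain, and cut the class set from the richest block.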